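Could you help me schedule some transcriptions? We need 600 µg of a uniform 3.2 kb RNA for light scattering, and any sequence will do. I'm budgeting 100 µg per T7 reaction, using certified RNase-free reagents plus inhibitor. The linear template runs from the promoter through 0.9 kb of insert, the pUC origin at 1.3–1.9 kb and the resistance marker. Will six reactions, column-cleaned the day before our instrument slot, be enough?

Degradation is the usual threat to such a schedule, but your reagents and inhibitor address it. Your arithmetic, however, counts every product as complete, although most of the route lies through DNA that just happens to be there. Incidental sequence can interrupt a copying enzyme, and a measurement of total yield gives no hint that it has.

For T7 polymerase, the pUC origin is a known trouble spot, probably because part of it resembles a terminator. About half the transcripts can end there, subject to orientation and reaction conditions. You would then have similar numbers of molecules at roughly 1.6 and 3.2 kb. Only about 400 of your 600 µg would be full length, the column would retain both species, and scattering would report too low a molar mass.

Schedule a template change before booking the instrument. The RNA has to finish short of the origin, which means cloning in at least 1.9 kb more DNA ahead of it and cutting at 3.2 kb. Check a DNase-treated pilot on a denaturing gel, and calculate the number of reactions from its yield.

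If you cannot rebuild, pilot the present template and divide each band's intensity by its length. With S for the short band and F for the full one, S/(S + F) is the fraction terminating. If that is near one half, plan on gel-purifying the long RNA from nine reactions, plus enough extra to cover purification losses.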